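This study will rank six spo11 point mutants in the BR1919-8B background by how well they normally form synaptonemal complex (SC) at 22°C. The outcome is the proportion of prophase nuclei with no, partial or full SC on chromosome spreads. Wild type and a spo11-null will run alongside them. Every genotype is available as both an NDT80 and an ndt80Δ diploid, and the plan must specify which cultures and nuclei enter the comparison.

Base the ranking on the NDT80 diploids, harvested after 24 hours at 22°C, near peak SC. All strains will share one incubator, because many spo11 alleles are cold sensitive.

We will stain for Zip1 and Red1 and score at least 100 Red1-positive nuclei per strain, which roughly matches stages. Nuclei with zero or one Zip1 line will count as having no SC, those with two or more as partial, and those with lines throughout as full.

The ndt80Δ strains are excluded because arrest can change the outcome being measured. Held for 48 hours at 18°C, some severe hypomorphs in this background go from rare, partial synapsis to some SC in nearly all prophase nuclei. That result does not cover 22°C, but warmer arrest cannot be presumed harmless. Bench experience indicates that some alleles respond little, so uniform arrest can alter the gaps and possibly the order. Our wild-type control would miss this, since it already synapses fully.

The two designs have not been compared for ranking accuracy. Because our question concerns normal synapsis, we will order the alleles by their unarrested partial and full SC frequencies.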